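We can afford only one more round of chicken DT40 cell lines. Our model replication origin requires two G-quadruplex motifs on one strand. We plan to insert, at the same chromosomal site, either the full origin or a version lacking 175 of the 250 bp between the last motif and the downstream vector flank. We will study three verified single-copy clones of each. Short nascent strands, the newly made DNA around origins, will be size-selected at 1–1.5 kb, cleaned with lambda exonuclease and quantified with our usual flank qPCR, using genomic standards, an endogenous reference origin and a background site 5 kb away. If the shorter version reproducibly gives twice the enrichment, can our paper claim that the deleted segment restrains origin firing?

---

Clone variation could blur a twofold difference, but probably would not create one. If clones scatter by about 20%, the ratio of two three-clone means has a standard error near 16%, well short of a doubling. A shared insertion site and verified single copies also remove the obvious position and dosage effects.

Lambda exonuclease can stall at G-quadruplexes, sparing broken parental DNA downstream. Both constructs keep the same motifs, however. Bringing the amplicon 175 bp closer would widen the range of 1,250-base fragments containing both motif and amplicon from perhaps 700 positions to 875. That is a 25% gain in contaminating signal, too little to explain the result.

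The same shift matters more for real nascent strands. With forks moving in both directions, a 1–1.5 kb strand extends about 500–750 bp either side of its start, so detection falls steeply across a window only 250 bp wide. Suppose the amplicon lies downstream and its far end is 625 bp from the start site. About half the selected strands would span it. After the deletion, that distance could be 450 bp, and nearly all would. Enrichment would double with no change in firing, in every clone, and neither the standards nor the reference and background sites would correct it. Scattered start sites would soften this effect, and a very close amplicon would escape it, but the distances given leave it plausible.

A doubling in this assay alone would therefore not support the claim. That conclusion is fairly secure, although the size of the risk depends on primer position. Use the last round to compare the full origin with a version in which the 175 bp are replaced by neutral DNA of equal length and similar GC content. Measure shared amplicons on both sides, so that a displaced start site is not mistaken for extra initiation. A rise on both sides would justify saying that the segment restrains firing.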